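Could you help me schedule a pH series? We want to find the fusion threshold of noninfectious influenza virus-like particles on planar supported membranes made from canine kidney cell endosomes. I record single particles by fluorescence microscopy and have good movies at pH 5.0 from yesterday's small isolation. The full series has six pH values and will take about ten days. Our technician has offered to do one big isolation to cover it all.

Ask your technician now to put the endosomes at 4 °C and keep them out of the freezer. Material stored at −80 °C can form malformed membranes on which particles dock as usual but fail to fuse. In your series, that would look like buffers that never reached the threshold, and no later control could rescue the stock.

This advice rests on limited experience with Lassa pseudovirions. Your particles and cells may behave differently, so the plan includes checks.

1. Book every session within two weeks of isolation, and make membranes from the refrigerated stock as required.
2. On the first day, check that the membrane looks smooth. Measure your baseline at pH 5.0 as the number of particles fused divided by the number docked.
3. Begin each later session with the same inspection and a pH 5.0 reference. Good binding alone does not qualify a membrane.
4. Divide the efficiency at each test pH by the reference from the same day and preparation. Otherwise, aging of the stock could distort your curve.
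5. Calculate the docked particles needed as the desired fusion events divided by the current reference efficiency. Provisionally allow for fusion to fall by about a quarter, which means a third more particles. Do not use that allowance to correct data or assume a steady decline.
6. If reference fusion collapses while docking holds, examine the membrane and check for accidental freezing. Replace the stock if the loss goes well beyond a quarter.
7. Arrange separate isolations for biological replicates.

Should frozen storage ever become unavoidable, freeze only a small portion first. Compare its membrane appearance and fusion with unfrozen endosomes from the same isolation before committing the rest. A cryoprotectant might help, but it would need the same check.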